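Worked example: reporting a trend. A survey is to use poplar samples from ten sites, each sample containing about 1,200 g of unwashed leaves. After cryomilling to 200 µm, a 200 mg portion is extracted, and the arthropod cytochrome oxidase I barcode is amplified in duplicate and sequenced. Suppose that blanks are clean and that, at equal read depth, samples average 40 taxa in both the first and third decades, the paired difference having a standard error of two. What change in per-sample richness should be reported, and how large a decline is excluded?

Unwashed leaves carry arthropod DNA in eggs, droppings, feeding traces and small whole animals. Cryomilling breaks up this material and mixes it through the powder. A particle 200 µm across weighs roughly 4 µg, so a 200 mg portion contains some 50,000 particles drawn from throughout the sample.

That portion is only one six-thousandth of the whole, so might it miss too much? Some rare traces will certainly be missed, but the same detection limit applies in both decades. To conceal a decline, the portions would have to recover taxa more efficiently in the later samples, and nothing in this procedure favours them. Chance differences between portions already contribute to the scatter among the ten paired differences, and are therefore included in the standard error. The comparison can be used as it stands.

The estimated change is 40 − 40 = 0 taxa. Ten paired sites give nine degrees of freedom, for which the two-sided 95% t value is 2.26. The confidence interval is therefore 0 ± 2.26 × 2, or about −4.5 to +4.5 taxa. Relative to the starting mean of 40, this is about ±11%.

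**Report no detectable change in the number of taxa recovered per sample (0 taxa; 95% confidence interval −4.5 to +4.5).** At this confidence level, a mean decline greater than about 4.5 taxa, or 11%, is excluded.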